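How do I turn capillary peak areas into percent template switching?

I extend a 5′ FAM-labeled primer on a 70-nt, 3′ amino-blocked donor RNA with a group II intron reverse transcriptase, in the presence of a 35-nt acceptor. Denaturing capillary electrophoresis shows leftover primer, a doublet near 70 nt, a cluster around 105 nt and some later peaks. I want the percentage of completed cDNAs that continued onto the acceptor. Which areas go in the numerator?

Best answer: You need sequences to decide, even for the cluster at 105 nt. The enzyme can jump to the end or interior of another donor despite the amino block, and free primer may initiate directly at template ends. Such products can migrate with yours while containing no acceptor.

Run no-acceptor and primer-plus-acceptor controls, and check annealing on a native gel. Then separate the reaction on a preparative denaturing gel and excise regions matching all the longer peaks. Sequence about 100 independent molecules per region, using amplification that does not require acceptor sequence.

For each region, let I be its peak area, uncorrected for length. Let c be the fraction of reads starting with a properly primed, complete donor copy, and a the fraction of all reads in which that copy continues into acceptor. With U as the doublet's area:

Percent switched = 100 × Σ(I × a) / [U + Σ(I × c)].

This weighting is unvalidated and sensitive to amplification bias, so check that the donor-derived share roughly matches your no-acceptor trace. Areas alone give only an upper bound.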